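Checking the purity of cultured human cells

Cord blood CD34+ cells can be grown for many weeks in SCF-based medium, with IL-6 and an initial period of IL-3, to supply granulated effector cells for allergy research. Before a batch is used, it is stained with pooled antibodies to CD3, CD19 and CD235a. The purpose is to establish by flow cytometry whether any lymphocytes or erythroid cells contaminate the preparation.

Such cultures are rich in mast cells, whose nonspecific antibody binding can mimic weakly stained contaminants. A fluorescence-minus-one gate misses this background because the responsible antibodies are absent. Instead, build an otherwise complete stain in which isotype controls, matched for dye and concentration, stand in for the pooled antibodies. Treat samples and controls alike with heparin and Fc block to lessen binding, and count only events brighter than the control's dim population. This guidance derives from qualitative mouse observations, so compare isotype staining with and without heparin, and verify that fresh cord blood positives remain detectable.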